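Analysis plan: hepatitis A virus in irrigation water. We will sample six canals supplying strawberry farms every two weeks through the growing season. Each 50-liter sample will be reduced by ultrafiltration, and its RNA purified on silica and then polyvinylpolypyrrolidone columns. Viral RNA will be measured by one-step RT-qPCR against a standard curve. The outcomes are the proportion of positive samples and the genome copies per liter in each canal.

All reactions, including standards, will contain T4 gene 32 protein (gp32) at 25 ng/µL in addition to non-acetylated bovine serum albumin (BSA) at 400 ng/µL. Humic material can persist through both purifications, and relying on BSA could make a contaminated canal appear clean. BSA often leaves the threshold cycle (Ct) almost unchanged in such extracts, whereas gp32 may bring it forward by several cycles, potentially a difference of tens of times or more in apparent copies.

Because support for this recipe is limited and varies between laboratories, we will verify it first. Hepatitis A RNA will be spiked into our most inhibitory extracts and into clean water, then run in triplicate on one plate with neither protein, each alone, and both. We will adopt the mix with the fewest failures and smallest delay, defined as extract Ct minus water Ct after allowing for native virus.

Every field sample will then receive its own hepatitis A spike check. Delays above about two cycles will trigger dilution or further purification and retesting. Negatives that stay inhibited will be classed as inconclusive.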